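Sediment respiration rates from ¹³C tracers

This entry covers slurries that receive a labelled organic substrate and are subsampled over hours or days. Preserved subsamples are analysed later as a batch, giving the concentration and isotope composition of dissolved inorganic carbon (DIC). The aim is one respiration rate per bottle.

A slurry cannot release more labelled carbon than it has consumed. A stored vial can appear to, because metabolism sometimes continues despite heavy poisoning. Autoclaved controls lack living cells and cannot show this.

1. Test fixation first, since no dose is known to suffice everywhere. Spike fixed water from live slurry with label. If labelled DIC rises over your storage period, improve fixation or store for less time.
2. At each time point, including zero, immediately freeze 2 ml unpoisoned at −20 °C. This preserves the essential record of consumption.
3. Seal 3 ml in a nitrogen-flushed, gas-tight vial to retain CO₂, with at least 50 µl of saturated mercuric chloride (hazardous waste).
4. Measure substrate in the frozen portion and CO₂ isotopes in the acidified vial, giving independent records.
5. Calculate E = [DIC] × (sample − natural ¹³C atom fraction) to remove background.
6. Exclude and report vials where E exceeds labelled substrate loss × labelled carbons per molecule beyond combined error, because they distort the slope. Small failures may still pass.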